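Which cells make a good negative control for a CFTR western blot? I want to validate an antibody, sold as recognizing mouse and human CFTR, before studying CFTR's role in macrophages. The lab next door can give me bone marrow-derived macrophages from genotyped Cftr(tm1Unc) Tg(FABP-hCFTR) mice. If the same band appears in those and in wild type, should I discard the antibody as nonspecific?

That result would be no reason to discard it. Those macrophages contain CFTR protein. The strain's human transgene, meant to rescue the gut, is also expressed in its marrow-derived macrophages, so a good antibody could light up both lanes. For the same reason, normal behaviour in your later functional assays couldn't show that CFTR is dispensable.

You can check the cells independently of the antibody. Take RNA from both sets of differentiated macrophages, digest it with DNase, and run RT-PCR in parallel with primers covering mouse and human CFTR. Sequence the products. Provided the control without reverse transcriptase is empty, human sequence in the knockout confirms transgene expression. Mouse-only primers would miss it.

For a negative lane, and for loss-of-function work, first try a Cftr-null line that has no rescue transgene. F508del and G551D mice are options for functional studies, but can make mutant protein and so are unsuitable as blot negatives. Nulls often die young from intestinal blockage, so ask for marrow from just a few and judge the antibody on that.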